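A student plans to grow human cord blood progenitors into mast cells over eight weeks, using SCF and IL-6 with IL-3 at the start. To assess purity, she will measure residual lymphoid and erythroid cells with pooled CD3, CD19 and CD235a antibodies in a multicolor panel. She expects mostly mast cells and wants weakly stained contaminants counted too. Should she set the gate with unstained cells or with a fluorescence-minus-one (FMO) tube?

Question 1. What could a quick answer from either control get wrong?

It could count mast cells as contaminants and understate purity. The FMO improves on unstained cells by including spillover, but neither reveals binding by the omitted antibodies. In long-term mouse marrow cultures with IL-3, mast cells can bind antibodies nonspecifically and look dimly lineage-positive. For her human cells and conjugates, this is a risk to test.

Question 2. How can she test it?

She should prepare one more identically treated tube, keeping the rest of the panel and swapping the pool for controls matched in isotype, fluorochrome and concentration. Staining FcεR1α in a separate channel helps show whether any added background lies on mast cells.

Question 3. Which tube should define the gate?

She should choose the FMO over unstained cells, and keep its gate if the isotype tube agrees. Isotypes can differ in stickiness from real antibodies, and higher gates can lose dim positives, so she should check any new boundary against fresh cord blood positives. If the isotype tube stains higher, she should gate above its dim population.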